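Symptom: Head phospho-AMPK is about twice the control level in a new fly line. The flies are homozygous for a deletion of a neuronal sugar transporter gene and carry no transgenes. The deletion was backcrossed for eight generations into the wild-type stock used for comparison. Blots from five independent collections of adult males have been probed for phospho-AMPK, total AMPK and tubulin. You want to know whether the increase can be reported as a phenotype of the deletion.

Assessment: The matched wild type is the right reference, and the ordinary analysis applies.

A doubling would be ambiguous if the transporter had been silenced with a Gal4-driven hairpin. Expressing a hairpin in neurons can lift head phospho-AMPK by about that much even when it targets nothing in the fly, so such experiments need a driven non-targeting hairpin as their baseline. Your flies lack the gene because of a deletion and express no hairpin construct. That source of error is absent, and adding an RNAi control would tell you nothing about this result.

Action:

1. Check in your records that mutant and wild-type flies shared food, temperature, age and collection time, and were frozen equally quickly. AMPK phosphorylation responds to feeding and handling.
2. Confirm that both genotypes appear on each gel and that the bands lie within the linear range of detection.
3. Subtract background and divide phospho-AMPK by total AMPK for each sample. Examine total AMPK relative to tubulin as well, to see whether the amount of kinase has changed.
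4. Treat each independent collection as one replicate. Average any repeat lanes from the same lysate.
5. For each collection, take the logarithm of the mutant value divided by its wild-type partner. Test the mean of the five values against zero, then back-transform the mean and its 95% confidence limits.
6. Report the fold change and interval, and show the individual collections.

Outcome: If the interval lies above one, report that the deletion line has increased head AMPK phosphorylation. There is no hairpin contribution to divide out and no need for the rise to exceed threefold. As with any mutant, an independent allele or a genomic rescue will tie the phenotype more firmly to the gene, because closely linked variants can survive backcrossing.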